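Seeing cargo leave at its normal rate, a hasty reader would declare a cell's recycling system intact. Yet in cells expressing a probe for the lipid PI3P, the probe sequesters its target and the central recycling compartment disperses, even when expression is weak. The cargo apparently takes a more direct exit.

The general point is that a label can rearrange what it binds while a reassuring readout stays unchanged.

**Exercise**

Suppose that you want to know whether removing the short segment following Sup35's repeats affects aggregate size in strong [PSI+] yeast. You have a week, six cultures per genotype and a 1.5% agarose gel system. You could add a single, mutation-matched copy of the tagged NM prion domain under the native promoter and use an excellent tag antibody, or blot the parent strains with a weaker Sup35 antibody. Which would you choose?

**Solution**

The first route places an extra binding partner inside the living structure being measured. Such a partner can change the structure in control and mutant alike, so comparing them need not cancel its influence.

NM corresponds to the lipid probe, the aggregates to the recycling compartment, and identical smears to normal cargo release. The analogy cannot give the direction of error, but for this deletion it is known. The mutant's aggregates are slightly larger, and NM abolishes the difference. You would wrongly call the segment irrelevant.

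Choose the parent strains. Single copy, the native promoter and a matching mutation do not make the fragment inert. Match Sup35 levels and run both genotypes on one semi-denaturing gel. If detection demands a tag, insert a small epitope between the M and C domains of full-length Sup35, and verify that it preserves the direction and approximate size of the untagged shift.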